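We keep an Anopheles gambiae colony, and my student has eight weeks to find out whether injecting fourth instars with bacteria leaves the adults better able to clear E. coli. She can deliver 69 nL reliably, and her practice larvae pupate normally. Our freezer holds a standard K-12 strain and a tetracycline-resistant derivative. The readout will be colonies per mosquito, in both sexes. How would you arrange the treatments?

Adult bacterial counts seem to drop only when the injected larval stimulus lasts through metamorphosis. Live E. coli or undegradable beads should remove over half the load, whereas heat-killed cells, the obvious way to avoid carryover, may accomplish nothing.

Have her inject the sensitive strain alive, from a fresh overnight culture at an OD600 of about 5. She should verify by plating that each mesothoracic injection holds roughly 34,000 viable cells. Add uninjected, sterile LB, heated culture (95°C for 10 minutes) and bead groups, the last receiving 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.

Five days after emergence, challenge with a comparable dose of the resistant derivative, then plate each mosquito on tetracycline 24 hours later. Schedule three independent cohorts with at least ten adults per sex and group, and test the treatment-by-sex interaction.

Reserve unchallenged adults for plain plates and hemocyte counts. Carryover or elevated counts would make this transstadial immune activation. Support for persistence is still slim, so her bead and heated groups are a necessary check.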